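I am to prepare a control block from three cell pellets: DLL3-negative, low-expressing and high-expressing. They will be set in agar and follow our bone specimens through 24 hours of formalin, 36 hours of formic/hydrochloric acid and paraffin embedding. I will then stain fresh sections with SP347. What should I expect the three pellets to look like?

I'm predicting a readout after a damaging pretreatment, and it's tempting simply to lower every value and leave zero at zero. But altered material can also acquire signal that it never had. My negative pellet is where that would show, and I might wrongly blame mislabelled cells.

This long in formic/hydrochloric acid weakens true granular cytoplasmic SP347 staining and can create membranous staining in negative cells. I therefore expect two paler expressers and possibly an outlined negative. That last is only a suspicion for my line, since the evidence is thin and the cause unknown.

I'll prepare replicates with matched formalin-only pellets and compare localisation as well as intensity. If only the acid-treated negative stains, the process fails. Meanwhile, I'll hold membranous-only bone specimens as indeterminate until undecalcified tumour settles them.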